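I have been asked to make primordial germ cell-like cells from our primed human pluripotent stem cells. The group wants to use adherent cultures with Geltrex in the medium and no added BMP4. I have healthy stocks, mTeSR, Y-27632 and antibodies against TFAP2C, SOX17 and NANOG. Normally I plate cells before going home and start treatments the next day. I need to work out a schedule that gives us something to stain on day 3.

My usual rhythm won't do, because the hour when matrix arrives decides fate. If I wait 24 hours, I should expect epiblast-like or amniotic cysts with no germ cell-like cells. Overlaying about 2 hours after seeding lets them develop beside amnion-like neighbours.

So I'll seed at 10:00 and switch at noon to mTeSR with 4% Geltrex, mixed cold. The cells will still be freshly dissociated, so that mixture needs 10 µM Y-27632. At 10:00 the next day I'll drop this ROCK inhibitor, and I'll keep supplying fresh Geltrex medium daily.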